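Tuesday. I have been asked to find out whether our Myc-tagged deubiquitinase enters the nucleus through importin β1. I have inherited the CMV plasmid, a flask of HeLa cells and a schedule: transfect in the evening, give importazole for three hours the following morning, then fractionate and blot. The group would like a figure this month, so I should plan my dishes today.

My instinct is to look for protein piling up in the cytosol. But that assumes the total holds steady, and this drug can shrink the pool of a transfected protein within my treatment window. I could block import and still see two weaker bands. I could also mistake a smaller pool for a transport defect.

So I need a yardstick, which means a cytosolic Myc-tagged protein under CMV, with its own drug and DMSO dishes. Its cytosolic band will estimate the general loss, and its nuclear trace will show me background.

I'll use lamin and GAPDH to check purity and normalize their respective fractions. Then I'll divide the proportion of nuclear signal surviving treatment by the proportion of cytosolic signal surviving. I'll believe dependence if that comes out below one in three independent transfections, with my nuclear band well above background and no comparable nuclear drop for the control.

Will our cells show the decline at all? Reports are limited and mixed, and my enzyme might not follow the control. I'll save whole lysate from every dish to check both. If totals plunge, I'll test viability and shorten the exposure.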